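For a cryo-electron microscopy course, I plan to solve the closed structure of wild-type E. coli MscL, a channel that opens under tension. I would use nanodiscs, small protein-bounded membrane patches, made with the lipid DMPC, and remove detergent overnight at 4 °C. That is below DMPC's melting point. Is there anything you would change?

No change is needed. E. coli MscL does flatten and partly expand in nanodiscs made with DSPC, a longer saturated lipid, which would spoil a closed structure. Your discs contain DMPC, and in those the channel stays closed, including when detergent is removed at 4 °C. Cooling a lipid below its melting point is not enough to expand it.

Assemble the discs as planned, purify those containing the channel, freeze your grids and collect the course dataset.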